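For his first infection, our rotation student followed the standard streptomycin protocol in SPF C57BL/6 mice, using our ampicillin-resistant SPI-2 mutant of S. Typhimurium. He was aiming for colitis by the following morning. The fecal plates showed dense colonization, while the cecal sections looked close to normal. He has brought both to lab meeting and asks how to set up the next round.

Most people would first raise the inoculum, but his mice already carry plenty of bacteria. The likelier problem is streptomycin, which can leave a microbiota in which SPI-2 mutants thrive yet provoke little day-one inflammation, even with SPI-1 working. He should keep the inoculum unchanged and switch the pretreatment to 20 mg ampicillin, gavaged once 24 hours beforehand. His resistant strain will tolerate the residual drug. The benefit may vary between facilities, so he should start small and confirm that next-day fecal lipocalin-2 comfortably exceeds 200 ng/g and that sections show colitis.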